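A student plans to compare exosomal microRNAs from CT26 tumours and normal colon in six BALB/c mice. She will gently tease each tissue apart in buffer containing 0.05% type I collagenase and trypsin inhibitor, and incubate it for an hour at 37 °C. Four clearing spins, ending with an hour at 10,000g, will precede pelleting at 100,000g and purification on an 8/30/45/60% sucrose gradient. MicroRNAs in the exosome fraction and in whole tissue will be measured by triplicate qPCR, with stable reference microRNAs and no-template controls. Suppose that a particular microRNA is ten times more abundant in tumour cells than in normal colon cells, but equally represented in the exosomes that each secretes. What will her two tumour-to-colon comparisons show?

Consider what the cells go through before the first spin. Teasing tears some open, and the rest spend an hour warm, short of oxygen and losing their matrix attachments. Some will die, particularly detached colon epithelial cells, and their contents will carry the tenfold cellular difference into the buffer. If a microRNA were equally represented in normal cells and exosomes, cellular debris supplying roughly a tenth of the final fraction's microRNA would raise the apparent exosome ratio to nearly two. Reproducing the full tenfold difference would require debris to dominate.

That is unlikely with this preparation. Gentle teasing and dilute collagenase leave most cells intact. Dead cells, most apoptotic bodies and intact multivesicular bodies should pellet in the clearing spins, especially the hour at 10,000g, while free ribonucleoprotein complexes mostly separate from vesicles on the gradient. Small vesicles from ruptured multivesicular bodies could co-purify, but these are largely exosomes awaiting release, with their cargo already sorted. Some other membrane fragments will remain, and a calnexin blot would help gauge them.

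The surviving cells will also keep secreting under stress. However, most mature microRNAs turn over in many hours to days, and much of the harvest should be vesicles already present between the cells. One hour is unlikely to shift this particular microRNA severalfold. Finally, both tissues contain stromal and immune cells, so their bulk values will only approximate those of the cells of interest.

She should find the microRNA roughly ten times higher in whole tumour than in colon, about 3.3 cycles earlier after normalisation, and a tumour-to-colon ratio near one in the exosome fractions. Slight carryover might nudge the latter upwards, but the contrast should remain clear and would be consistent with tumour cells exporting proportionally less of this microRNA.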